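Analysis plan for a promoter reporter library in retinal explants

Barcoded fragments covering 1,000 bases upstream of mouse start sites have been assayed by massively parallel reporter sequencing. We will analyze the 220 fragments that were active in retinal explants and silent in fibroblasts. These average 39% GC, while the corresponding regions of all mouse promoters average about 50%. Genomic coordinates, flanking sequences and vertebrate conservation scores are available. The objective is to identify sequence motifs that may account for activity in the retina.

The selected fragments are considerably more AT-rich than mouse promoters generally. A background matched to them would assign high probability to short AT-rich words, so discovery could overlook functional elements, including homeodomain sites. We will therefore vary the background during discovery and defer composition control to validation.

**Preparation.** Recent duplicates will be collapsed. The 200 bases nearest each start site will be searched first, followed by the nearest 500.

**Discovery.** MEME will be run with two backgrounds and otherwise fixed settings. One will come from a few kilobases around the selected loci, and the other from every mouse promoter. The union of these results and a Weeder search will go forward. Candidates need not appear in both runs, since each background has blind spots. Searches will be repeated with the dominant motif masked and an equal length masked in controls.

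**Scanning.** Candidates and known matrices will be mapped across the fragments. Thresholds will be relaxed only when proximal peaks grow with little rise in distant matches.

**Validation.** Three tests will be applied, each corrected for the number of motifs.

1. Enrichment will be the observed site count divided by its mean in 10,000 dinucleotide-preserving shuffles. The proportion of shuffles with at least that count gives p.
2. Positional bias will be assessed from k proximal sites and m sites in an equal, adjacent upstream window, by a one-sided binomial test with k + m trials and probability 0.5.
3. Conservation within sites will be compared with that of other promoter bases by a one-sided rank-sum test.

**Interpretation.** Motifs passing every test will receive priority. Others will be plotted by position before exclusion, because GC gradients and narrow peaks can defeat window comparisons. This strategy rests on evidence from a single gene family, so we will require recovery of established retinal motifs, such as the CRX site, before trusting negative findings.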